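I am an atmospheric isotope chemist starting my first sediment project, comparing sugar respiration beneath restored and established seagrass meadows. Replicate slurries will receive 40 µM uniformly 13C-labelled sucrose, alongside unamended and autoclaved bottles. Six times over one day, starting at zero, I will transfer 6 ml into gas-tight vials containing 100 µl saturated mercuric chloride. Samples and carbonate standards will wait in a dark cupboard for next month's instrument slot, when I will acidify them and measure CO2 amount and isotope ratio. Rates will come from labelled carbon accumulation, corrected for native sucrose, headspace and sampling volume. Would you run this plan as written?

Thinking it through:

What besides respiration during the incubation could put label into the CO2? Abiotic sucrose breakdown should be small, and the autoclaved bottles cover it. The unamended bottles cover natural isotope differences. That leaves respiration in the cupboard.

Will the mercury stop it? I estimate 27 µmol per vial, or about 4.5 mM. That is ample for seawater. But these vials receive slurry. Seagrass sediment is often rich in dissolved sulfide, iron sulfides and organic matter, which all capture mercury. Reactive sulfide alone can reach tens of micromoles per millilitre of sediment. So much of the poison could be lost, while cells survive within particles. They would then have a month to consume the remaining sucrose.

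What would I see? Early samples would gain label and resemble late ones. The slope would flatten, so an active meadow could look slow. If established sediment binds more mercury than restored sediment, preservation alone could create a difference between them.

Would the controls save me? Autoclaved bottles should have few survivors, and carbonate standards cannot respire. Both would look fine. Enriched time zero vials would expose the problem, but only after the experiment was spent.

Can I remove the cause? Filtering takes out most cells and the solids that bind mercury. It also removes carbonate grains that would dilute the label on acidification.

I would not run this as written. Failure depends on your sediment and dilution, but I judge the risk substantial. Pass each sample promptly through a 0.2 µm filter into its poisoned vial, with minimal air contact. Before the main run, spike filtrate preserved this way from each meadow with labelled sucrose. Compare vials acidified at once with vials acidified after a month. If they agree, proceed.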